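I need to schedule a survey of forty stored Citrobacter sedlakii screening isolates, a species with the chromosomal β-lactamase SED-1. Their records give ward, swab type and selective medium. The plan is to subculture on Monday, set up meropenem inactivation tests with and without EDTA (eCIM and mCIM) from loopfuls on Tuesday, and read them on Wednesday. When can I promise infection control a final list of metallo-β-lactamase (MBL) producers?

The date depends on what Wednesday's plates can establish. They reflect the work of a huge number of viable cells, with and without an additive. In any such assay, a trickle of activity per cell can become complete turnover, and the additive can reverse it by making the cells sick.

I have no susceptibility results, and selective growth doesn't supply them. Susceptible isolates might destroy meropenem through SED-1, a serine enzyme, then respond to EDTA, possibly through growth suppression. My list would be too long. Nobody knows the false-positive rate, so I can't correct it by arithmetic.

I'll promise only provisional results for Wednesday, with precautions continuing. That day I'll start carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Isolates whose resistance and genotype match the eCIM can be final on Thursday. The others can't simply be crossed off, since IMP-27 producers can look largely susceptible and be PCR negative. I'll reserve Thursday and Friday for repeat mCIMs with imipenem and imipenem-relebactam, plus serine and MBL controls, looking for the zone recovery that supports a serine enzyme. Unresolved isolates stay pending until sequenced.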